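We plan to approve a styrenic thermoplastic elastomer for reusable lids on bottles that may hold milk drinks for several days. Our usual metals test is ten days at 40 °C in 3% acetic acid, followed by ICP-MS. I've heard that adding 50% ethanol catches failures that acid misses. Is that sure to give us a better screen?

Yes, as a screen, since each liquid catches failures the other misses. Some elastomers of this type release barely measurable lead into acid but over 100 times more into 50% ethanol, enough to fail. Whether real milk behaves likewise is not established. Keep the acid, which is usually harsher for zinc and aluminium, and for lead and nickel in some formulations.

Immerse separate duplicate lid pieces in each liquid for the full ten days at 40 °C, alongside elastomer-free blanks. With clean blanks and agreeing duplicates, approve only if every element's higher result meets its limit.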